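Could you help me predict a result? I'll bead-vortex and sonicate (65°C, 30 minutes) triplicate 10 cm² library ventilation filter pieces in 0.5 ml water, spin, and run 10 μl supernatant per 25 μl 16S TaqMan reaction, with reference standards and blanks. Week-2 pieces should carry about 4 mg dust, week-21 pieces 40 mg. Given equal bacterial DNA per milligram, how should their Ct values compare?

Ten times the dust should give ten times the template, so with equal recovery and efficient amplification, week 21 would cross threshold about 3.3 cycles before week 2.

That requires both extracts to amplify equally well, and your method has no purification step. Ventilation dust carries humic material, metal ions and other substances that inhibit polymerase or quench fluorescence. Spinning removes the particles but leaves dissolved inhibitors with the DNA, and this supernatant makes up 40% of your reaction.

Each well receives one fiftieth of the extract, equivalent to about 80 μg of dust at week 2 and 800 μg at week 21. The latter is the soluble material from roughly 30 mg of dust per millilitre of reaction, a very heavy load. It doesn't take much inhibition to erase a tenfold head start. As an illustration, if amplification falls from 2-fold to 1.8-fold per cycle, a Ct of 20 becomes about 23.6. Week 2 may be inhibited too, but week 21 will suffer more. Your clean standards and blanks will look normal because they contain no dust.

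To measure the effect, run both extracts neat, at 1:10 and at 1:100. Each tenfold dilution should add about 3.3 cycles, so a smaller shift, or an earlier Ct after dilution, reveals inhibition. A known spike of unrelated template, compared with the same spike in water, provides a second check. Then purify with a soil-type inhibitor-removal kit, or quantify only from dilutions that behave linearly.

With the crude supernatants, I would expect week 21 to be less than 3.3 cycles ahead, and quite possibly later than week 2 or undetectable. The exact outcome depends on your dust and master mix, but the full gap is likely to appear only after cleanup or sufficient dilution.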